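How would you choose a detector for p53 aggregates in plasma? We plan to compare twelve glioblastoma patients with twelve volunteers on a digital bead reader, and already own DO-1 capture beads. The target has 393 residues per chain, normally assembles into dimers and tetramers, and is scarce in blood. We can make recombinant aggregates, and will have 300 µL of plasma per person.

Best answer: Of those properties, self-assembly matters most. It is tempting to reuse the capture antibody as detector, since a lone chain cannot bind it twice. But when chains associate as part of their ordinary job, having several binding sites is no longer evidence of anything abnormal.

DO-1 detection accordingly gives high readings in healthy plasma, probably from those dimers and tetramers. Your groups would overlap, and the marker would look useless.

Detect unfolding instead, using biotinylated PAb240, whose epitope is hidden in folded p53. Sonicate 20 µL plasma in an ice-water bath for five minutes, add 80 µL diluent, and capture for 30 minutes at 30°C. Follow with 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase, for ten minutes each, washing after every step.

You have enough plasma to try both detectors on everyone, provided that both groups are collected the same way. Don't rank them on recombinant aggregates, where DO-1 gives more signal and would win. Take the one that pulls patients away from volunteers while leaving the volunteers close to the blank, which you should expect to be PAb240.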